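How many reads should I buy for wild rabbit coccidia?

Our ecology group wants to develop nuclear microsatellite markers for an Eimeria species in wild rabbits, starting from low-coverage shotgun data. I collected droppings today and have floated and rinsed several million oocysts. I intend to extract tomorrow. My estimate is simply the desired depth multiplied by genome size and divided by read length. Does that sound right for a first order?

Shotgun reads are shared among all the DNA sources in a tube, roughly in proportion to their mass. Even well-rinsed fresh oocysts can carry so much host and bacterial DNA that the parasite gets almost none, whereas your formula gives it every read.

Changing the extraction date is likely to help most. Suspend the oocysts today in 2% potassium dichromate and agitate them at about 21°C for around five weeks. Nuclear coverage can improve by tens of times, probably through decay of the unwanted DNA. Stopping at sporulation misses most of the benefit, and early freezing should prevent it too. Organelles should account for only a small percentage of parasite DNA despite the wait.

Then wash, disrupt with 0.5 mm glass beads and extract. Get the nuclear mapping fraction from a shallow pilot and divide your read estimate by it, using trimmed read length. A distant reference will understate that fraction.

This advice rests on limited E. tenella evidence. For rabbit material, test weekly aliquots by qPCR and go ahead when parasite nuclear copies per nanogram stop rising.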